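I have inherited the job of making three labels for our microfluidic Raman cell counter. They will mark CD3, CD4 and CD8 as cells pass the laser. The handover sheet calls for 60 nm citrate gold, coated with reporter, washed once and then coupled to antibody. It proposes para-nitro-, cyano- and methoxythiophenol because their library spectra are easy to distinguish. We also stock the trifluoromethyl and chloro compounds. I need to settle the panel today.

Methoxy stands out, because it donates electrons from the para position. Its Hammett σp is −0.27. Until the antibody goes on, only negative charge keeps my particles apart, and the thiol will be displacing the citrate that supplies it. Withdrawing groups preserve that charge better, and a polar oxygen is no substitute. I could lose most of the methoxy batch in the wash, even if it looks fine beforehand. Library spectra would never warn me of that.

So I will work down from the highest σp. Nitro (0.78) and cyano (0.66) stay, with bands near 1336 and 2225 cm⁻¹. Trifluoromethyl (0.54) takes the third place, provided single-tag spectra on the counter show that I can separate it from nitro. Chloro (0.23) is my fallback.

The evidence for this trend is narrow, so I will check before spending antibody. After spinning and resuspending, I want red suspensions whose absorbance near 539 nm matches uncoated gold treated the same way. Their zeta potentials should also stay near that control's, which should be roughly −50 mV.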